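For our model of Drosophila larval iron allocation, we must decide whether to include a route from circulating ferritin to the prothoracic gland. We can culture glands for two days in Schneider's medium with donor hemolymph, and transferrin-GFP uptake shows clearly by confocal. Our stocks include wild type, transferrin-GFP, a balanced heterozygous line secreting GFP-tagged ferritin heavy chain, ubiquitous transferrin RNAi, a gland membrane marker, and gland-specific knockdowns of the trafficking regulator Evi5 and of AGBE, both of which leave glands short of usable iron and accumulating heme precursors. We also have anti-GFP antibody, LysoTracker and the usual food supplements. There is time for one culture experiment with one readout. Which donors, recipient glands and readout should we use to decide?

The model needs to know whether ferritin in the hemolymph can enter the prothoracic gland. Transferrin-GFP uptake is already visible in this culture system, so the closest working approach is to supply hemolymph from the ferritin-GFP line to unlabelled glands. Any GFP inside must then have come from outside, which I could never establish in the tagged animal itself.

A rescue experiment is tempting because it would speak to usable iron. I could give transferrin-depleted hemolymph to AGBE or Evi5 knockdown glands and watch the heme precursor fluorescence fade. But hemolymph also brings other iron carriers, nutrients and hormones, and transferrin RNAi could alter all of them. A rescue would therefore implicate ferritin only indirectly. Is imaging any more decisive, though? Transferrin brings in about one GFP for each iron atom, whereas a mixed ferritin cage brings a handful for thousands. An equally important ferritin route could be around a thousand times dimmer. The need for a balancer also hints that the tagged protein is not fully functional. Neither point proves that imaging would fail, but I could not drop the route on seeing nothing.

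The ambiguity of rescue is easier to narrow. Ferritin is the main known iron carrier left once transferrin is depleted. Dependence on the donors' dietary iron would argue against general nutrients or hormones, and unbound iron can be tested separately. AGBE glands suit this because they need iron and have no known trafficking block.

I would give AGBE knockdown glands hemolymph from iron-fed transferrin RNAi larvae and score the loss of red precursor fluorescence within two days. One control would receive hemolymph from iron-deprived siblings of those donors, and the other ferric ammonium citrate alone. Rescue that neither control reproduces would justify including the route. I am fairly confident in the choice of experiment, and moderately confident in attributing such a rescue to ferritin.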